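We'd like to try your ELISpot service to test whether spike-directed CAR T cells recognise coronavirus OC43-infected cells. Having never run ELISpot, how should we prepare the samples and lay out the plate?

I'd start with a one-plate IFN-γ pilot, paired with a killing assay. Spike on free virions may trigger the CAR, so spots alone can't establish infected-cell recognition. First confirm that your binder recognises OC43 spike, since most SARS-CoV-2 binders won't.

1. Infect a susceptible line, such as MRC-5 or HCT-8, at 33°C. Try MOIs of 0.1 and 1 for 48 to 72 hours, and check surface spike by flow cytometry on unpermeabilised cells.
2. Rest thawed T cells overnight without cytokines, aiming for over 80% viability.
3. Detach targets without trypsin to preserve spike, and wash three times to reduce free virus, although more will be released during coculture.
4. Plan on 20,000 targets per well with 500, 2,500 or 10,000 CAR-positive cells in 200 µL. CAR T cells easily saturate wells at usual PBMC numbers.
5. Assign rows A to C to those doses and D to F to matching total numbers of untransduced cells. Use columns 1 to 3 for infected targets, 4 to 6 for mock targets, 7 to 9 for no targets, and 10 to 12 for OC43 spike-transfected targets.
6. Use row G for CAR and untransduced cells (top dose) with purified virions and no targets, at 0.5 and 8 infectious units per T cell. Use H for T cells with PHA or anti-CD3, targets alone and medium.
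7. Incubate for 18 to 24 hours at 37°C without moving the plate, which smears spots.

Recognition should give clearly more spots than both mock-target and untransduced controls, backed by surface spike and specific lysis. CAR-specific spots in row G mean the coculture response could reflect cells, virions or both. Before infecting, please confirm the delivery date and whether we can accept live OC43 and infected cells, which normally require BSL-2 handling.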